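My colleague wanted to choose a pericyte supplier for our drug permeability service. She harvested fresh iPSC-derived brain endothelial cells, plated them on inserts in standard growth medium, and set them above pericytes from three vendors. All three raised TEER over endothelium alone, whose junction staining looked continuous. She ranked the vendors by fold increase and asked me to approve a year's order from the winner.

I would hold the order, because her ranking may reflect repair of seeding stress. Fresh cells plated without ROCK inhibitor can lose about half their TEER while staining normally, and pericytes recover it.

She should repeat the comparison with 10 µM Y-27632 during the first 24 hours, exchange the medium on both sides, and then introduce the pericytes. Keeping her original conditions alongside will test this explanation, which has limited support across lines. If treated endothelium alone matches the co-cultures, paracellular tightness gives us no reason to buy pericytes.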